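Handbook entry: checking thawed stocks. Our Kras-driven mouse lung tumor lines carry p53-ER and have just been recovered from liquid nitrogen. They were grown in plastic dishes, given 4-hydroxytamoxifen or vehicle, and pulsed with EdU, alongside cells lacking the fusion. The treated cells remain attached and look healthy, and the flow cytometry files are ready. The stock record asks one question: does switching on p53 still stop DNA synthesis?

1. Identify the endpoint. Claims about tumor killing call for 3D Matrigel with monolayers alongside, because plastic can hide p53-driven apoptosis. Reports of this vary, so check both formats before making such claims.
2. Keep the existing dishes. This record concerns arrest alone, which monolayers detect adequately.
3. Divide EdU-positive cells by total cells, and compare each line with its vehicle control, since baseline proliferation varies.
4. Pass stocks whose labeling falls while fusion-negative cells are unaffected, since that excludes a nonspecific drug effect. Record that p53 induction arrests them.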